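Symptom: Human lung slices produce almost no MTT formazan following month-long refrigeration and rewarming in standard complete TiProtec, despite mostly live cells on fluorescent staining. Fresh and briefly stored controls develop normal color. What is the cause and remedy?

The likeliest cause is metabolic impairment from prolonged cold storage with TiProtec's iron chelators, deferoxamine and LK 614. Beyond about two weeks they can depress lung slice metabolism, possibly by removing iron that the cells need. Live/dead stains mainly report membrane integrity and esterase activity, whereas MTT reduction needs a continuing supply of NADH and NADPH. Cells can therefore look alive while making little formazan.

For month-long storage, omit both chelators. Confirm the cause by storing one donor's slices with and without them and comparing MTT after rewarming.

For slices already stored, try changing the recovery step, though rescue is unproven. Rewarming in TiProtec itself, with its chelators and high potassium, may further stress weakened tissue. Wash it out and culture in DMEM/F-12 at 37°C, changing the medium after an hour. Test matched slices at 2, 24 and 48 hours with 0.5 mg/mL MTT in fresh medium, measuring ATP in parallel and including briefly stored controls.

If both signals return, the suppression was reversible, and you can build that recovery period into the protocol. If both stay low, lasting mitochondrial injury is likely and the stain overstated viability. Repeat it at 24 hours, counting nuclei through the slice depth, because delayed death and detached cells are easily missed. If ATP recovers but MTT does not, use ATP as your readout and confirm function by ciliary beating. Your normal controls make faulty MTT reagent unlikely.

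Slices that haven't recovered by 48 hours are unsuitable for metabolic work. Even without chelators, a month can cost about half the activity, so limit future refrigeration to about 14 days where possible. For longer gaps, you can also cryopreserve freshly cut slices and validate them after thawing.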